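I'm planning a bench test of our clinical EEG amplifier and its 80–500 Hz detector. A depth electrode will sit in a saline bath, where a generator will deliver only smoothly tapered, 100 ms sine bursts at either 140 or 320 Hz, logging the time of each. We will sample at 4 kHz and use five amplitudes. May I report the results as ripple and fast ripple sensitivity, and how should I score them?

Yes, use those names. Band labels become a problem when the detector is your only evidence of an event's frequency. In patients' intracranial recordings during slow-wave sleep, around a fifth of events detected at 80–500 Hz have their unfiltered peak below 80 Hz. Your generator, however, delivers only 140 and 320 Hz, with no slower activity. You know each burst's band before it reaches the amplifier, so measuring individual spectral peaks would add nothing to the labels.

Score the test in the ordinary way.

1. Fix the detector settings beforehand, using those you intend for clinical work, so that they aren't tuned to the test signals.

2. Record the bath with the generator connected but silent. Detections per minute in this stretch give the background false alarm rate.

3. Deliver 100 bursts at each frequency and amplitude, making 1,000 in all. Shuffle their order and leave a few seconds between them, so that they neither merge nor dominate the detector's estimate of background.

4. Align the generator log with the recording clock, allowing for any filter delay.

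5. Score a hit when a detection overlaps a logged burst, allowing one hit per burst. Note split detections separately, and count detections that overlap no burst as false alarms.

6. Divide hits by delivered bursts for each combination, and attach a binomial confidence interval.

7. Plot sensitivity against amplitude at the electrode, with one curve per frequency. State the noise level, burst duration and false alarm rate beside the plot so that someone else can repeat the test.

Take every hit's label straight from the generator log. Report the 140 Hz curve as bench sensitivity for ripples and the 320 Hz curve as bench sensitivity for fast ripples.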